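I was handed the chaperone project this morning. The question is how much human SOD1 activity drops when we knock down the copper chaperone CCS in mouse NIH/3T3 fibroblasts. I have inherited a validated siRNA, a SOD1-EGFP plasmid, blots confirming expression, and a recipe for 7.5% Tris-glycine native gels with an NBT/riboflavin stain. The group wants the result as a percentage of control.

The routine approach would be to reuse the green plasmid and divide clearing by fluorescence, but on this gel my measuring box would also catch endogenous mouse SOD1. The two migrate too closely to quantify separately. Nor can I subtract a fixed host value, since losing CCS should lower the mouse enzyme's activity as well.

My first job is therefore to get SOD1-tdTomato, which should run clear. The EGFP version can stay in use for imaging and denaturing blots.

I only have qualitative support for that separation, from a different cell line. I'll run fibroblasts without plasmid and fibroblasts expressing inactive G85R-tdTomato, both with CCS intact so that the host band is strong. Any clearing level with the red bands means I need another gel percentage or run time.

After finding a linear loading, I'll scan and stain each gel and calculate background-subtracted fusion clearing over matching fluorescence, keeping the species consistent and the host band out. My answer will be 100 times the knockdown ratio divided by the control ratio on the same gel. I'll record dimer fractions separately.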